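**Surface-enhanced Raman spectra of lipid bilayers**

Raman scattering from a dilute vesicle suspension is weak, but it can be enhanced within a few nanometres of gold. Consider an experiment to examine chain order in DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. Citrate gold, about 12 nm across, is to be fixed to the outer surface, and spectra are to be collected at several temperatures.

Stirring these components together leaves the gold in solution. The bilayer carries a negative charge, to which DPSH's phosphate contributes, and it repels the negative particles. The essential step is to reverse that charge before mixing.

For a one-step attachment, extrude 63% DOPC, 25% cationic DOTAP, 10% DPSH and 2% fluorescent lipid by mass. The product remains positive, and a quarter of its lipid has been replaced.

Temporary acidification avoids that substitution. Add 1 M HCl to vesicles at 9 mg/mL until their zeta potential is positive. Deliver two 50 µL portions, 3 min apart, into 220 µL of gold (about 1 mM gold atoms). Stir for 2 h, then dialyze overnight at 6 °C against 1 L of 10 mM Tris.

Support for this route is chiefly from light scattering, and acid aggregates gold on its own. Look for a Z-average increase of roughly 15–45 nm, polydispersity around 0.2 or lower, no free-gold peak and a red-shifted plasmon. Assigning the attachment to covalent bonds additionally requires thiol-free vesicles.

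Since the original membrane is the object of study, use acidification and dialysis here.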